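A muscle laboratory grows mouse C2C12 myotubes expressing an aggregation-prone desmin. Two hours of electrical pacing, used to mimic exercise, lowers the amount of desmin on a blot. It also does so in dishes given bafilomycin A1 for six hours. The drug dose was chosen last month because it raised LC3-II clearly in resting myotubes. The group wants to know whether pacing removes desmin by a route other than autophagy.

**1. What is the usual reading of these data, and what is wrong with it?**

One would normally accept the resting myotubes as proof that the drug works and rule out autophagy. However, electrical stimulation can remove most of the LC3-II that bafilomycin builds up, leaving it near vehicle levels. Until the block is demonstrated in paced myotubes, the desmin loss cannot be called autophagy-independent.

**2. How should the group test the block?**

Treat desmin-expressing myotubes with vehicle or bafilomycin, each with sham or real pacing. Include empty-vector cultures if possible, because overexpression can alter the response. Leave the drug on for all six hours and pace during the last two. Lyse every dish the moment pacing stops, since a rest could let markers rebuild.

Blot LC3-II and normalize it to a loading control. Use p62 only as support, because it moves less. Confirm that the drug raises LC3-II under sham, compare the two drug groups, and calculate:

R = (paced drug − paced vehicle) / (sham drug − sham vehicle).

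**3. What follows from the value of R?**

If R is near one and LC3-II stays high, the ordinary inhibitor comparison applies. If R is well below one, given the scatter among replicates, the block is unverified. Degradation may have resumed, fewer autophagosomes may be forming, the drug may be inactivated, or the cells may be injured.

In that case, check viability and measure lysosomal acidity with a pH-sensitive probe. Pace cell-free medium containing the drug, then see whether it still works on fresh cultures. Next, try another dose, lysosomal protease inhibitors, or ATG7 depletion, verifying each during pacing.

These follow-ups are reasoned but untested. Evidence for the interference comes from one laboratory and another cell type, so the group needs its own R to know whether myotubes are affected.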